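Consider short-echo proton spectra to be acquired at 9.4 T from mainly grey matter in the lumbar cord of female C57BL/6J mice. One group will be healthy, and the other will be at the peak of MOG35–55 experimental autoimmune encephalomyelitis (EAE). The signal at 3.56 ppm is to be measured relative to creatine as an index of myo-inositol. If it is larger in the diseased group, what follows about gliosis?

First give glycine its own term, because it is plentiful here and overlaps myo-inositol. The peak area is then A = aG + bM, where G and M are the glycine and myo-inositol levels and a and b are their signal weights.

Since ΔA = aΔG + bΔM, a larger area cannot establish that M increased. Only spectral shape distinguishes the terms, so fit both and check their correlation. At peak EAE, fitted G rises about 30%, whereas M is usually unreliable and may also grow. When the terms are inseparable, report their sum, and do not infer gliosis from this peak alone.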